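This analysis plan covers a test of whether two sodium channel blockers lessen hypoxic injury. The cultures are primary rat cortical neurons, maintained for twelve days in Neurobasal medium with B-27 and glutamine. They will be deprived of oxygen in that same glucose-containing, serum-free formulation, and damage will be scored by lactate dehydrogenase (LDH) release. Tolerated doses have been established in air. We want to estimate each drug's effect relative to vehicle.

Serum-free exposure can undermine this kind of assay in proliferating neuroblastoma cells. Withdrawing their serum apparently lowers ATP spending on protein synthesis enough for glycolysis to sustain them. That observation rests on one line, with mixed results in other cells, so anyone using such a line should compare both serum conditions.

Our cultures, however, are postmitotic neurons already maintained without serum. They undergo no withdrawal, and primary neurons can be injured in their usual supplemented medium. We will proceed with the standard design.

1. We will run a time course in hypoxia and normoxia to confirm injury and choose a duration that produces clear, submaximal damage. Chamber oxygen will be logged throughout.

2. Wells from each neuronal preparation will be randomly assigned to drug or vehicle, with equal solvent concentrations. Treatments will be added in deoxygenated maintenance medium immediately before exposure. Normoxic plates will receive an identical change with aerated medium, because handling alone can harm neurons.

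3. Every condition will include cell-free blanks and separate wells lysed with Triton to define maximum release. Each drug will also be added to a lysate to check for interference with the assay.

4. We will express LDH release as 100 × (sample − blank)/(maximum − blank), keeping all readings within the linear range. An observer unaware of treatment will inspect cell bodies and neurites as a supporting check.

5. Replicate wells will be averaged, and the independent preparation will be the unit of analysis. Each drug will be compared with hypoxic vehicle in a model blocked by preparation, using Dunnett's adjustment.

6. We will report differences in percentage points with 95% confidence intervals, alongside the normoxic values. Lower release will be read as protection provided that vehicle cultures were injured and the drug did not interfere with LDH detection.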